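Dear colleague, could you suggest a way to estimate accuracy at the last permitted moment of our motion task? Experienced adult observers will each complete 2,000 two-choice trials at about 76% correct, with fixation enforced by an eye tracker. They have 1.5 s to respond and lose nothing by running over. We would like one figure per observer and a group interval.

Wandering gaze would be the obvious worry on long trials, but your tracker deals with it. What shapes my answer is that you want a value at the edge of a well-learned interval. People probably become steadily easier to convince as such an interval runs down, so performance may still be falling when it ends. Averaging your slowest bin would then mix in earlier, better responses, while a fixed-bound model would impose a plateau. Both would read too high.

Be prepared for a gradual fall to roughly chance with scarcely any misses, even though lateness is free. Other groups' results are mixed, so let your data decide. For each observer, fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), with b1 ≥ 0, choosing the breakpoint a by grid search to minimize squared error. Evaluate at 1.5 s, and report the group confidence interval alongside omission counts. As this partly extrapolates, confirm that the same regression doesn't falsely reach chance on simulated fixed-bound data.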